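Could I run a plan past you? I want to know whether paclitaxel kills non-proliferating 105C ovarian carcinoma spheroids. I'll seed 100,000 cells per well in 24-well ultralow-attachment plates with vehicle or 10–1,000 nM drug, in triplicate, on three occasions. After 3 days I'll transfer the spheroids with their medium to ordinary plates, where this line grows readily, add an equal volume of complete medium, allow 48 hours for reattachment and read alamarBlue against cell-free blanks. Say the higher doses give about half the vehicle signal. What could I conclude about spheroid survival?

Follow one cell through your plan. At seeding it has just left a growing culture, so it may attempt mitosis in paclitaxel before the spheroid forms and it stops cycling. Some early deaths could therefore be those of proliferating cells. Once quiescent, it accumulates drug on its microtubules but, having no spindle to disrupt, may tolerate this well.

The larger problem comes at transfer. The cell travels with its medium, and adding an equal volume only halves the nominal dose, to 5–500 nM. It then attaches, receives fresh nutrients and re-enters the cycle, still in paclitaxel. At your higher doses, that is ample to arrest it in mitosis or kill it, while vehicle cells multiply freely. One extra doubling in the controls over 48 hours would give a twofold difference even if every treated cell survived the spheroid phase. Slower growth combined with mitotic death or poorer attachment could do the same, and cell-free blanks reveal none of this.

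Half the signal would therefore show that paclitaxel reduces metabolic activity across the whole procedure, but you could not conclude that it kills non-proliferating spheroids. Action during regrowth could readily explain all of it. Instead, form the spheroids first, confirm arrest with EdU, then treat and measure viability while they are still in suspension, using a 3D ATP assay and live/dead counts after dissociation. For regrowth, wash thoroughly and include spheroids dosed only briefly before the same washes, since retained intracellular drug can still act. Dosing vehicle spheroids at replating would show how much your present carryover explains.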